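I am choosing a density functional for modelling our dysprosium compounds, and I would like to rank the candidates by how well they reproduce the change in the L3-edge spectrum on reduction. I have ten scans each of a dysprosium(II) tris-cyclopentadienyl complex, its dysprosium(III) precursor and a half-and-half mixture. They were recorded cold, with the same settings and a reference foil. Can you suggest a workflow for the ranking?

Your ranking depends on the target spectrum really belonging to Dy(II), so establish that first. This ion is 4f⁹5d¹, and its peak lies within about 1 eV of the trivalent one. Oxidation could easily pass unnoticed and favor a functional that underestimates the change.

Align and normalize the scans, then take d²μ/dE² on a shared grid. Use one smoothing setting, just strong enough to give reproducible precursor features. Besides the main peak's minimum, the precursor should have another 2–3 eV lower, marking a shoulder that disappears on reduction.

Your mixture should show this dip weakened, demonstrating that you can detect it. If the reduced sample lacks it at comparable noise, treat that sample as predominantly divalent. Compare early and late scans, and discard any where it emerges. Confirm also that the peak lies slightly below the precursor's and, if you can remeasure, moves back after air exposure.

Average the surviving scans and compare the calculated and measured changes using consistent alignment and broadening. The screen has no established detection limit, so treat closely ranked functionals as tied.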